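Selecting time points is meant to make recorded and simulated grid cells, neurons that track position, manageable to compare. Yet keeping the busiest moments gives recordings the clearer activity pattern, while random picks favour simulations without oscillations. Busy moments are probably signal in one and noise in the other.

I've also been reading about trimming RNA sequencing reads. A light trim suits the assembler Trinity but can cost SOAPdenovo-Trans many genes, probably because leftover errors trouble it more. In both cases, a supposedly neutral setting helps pick the winner.

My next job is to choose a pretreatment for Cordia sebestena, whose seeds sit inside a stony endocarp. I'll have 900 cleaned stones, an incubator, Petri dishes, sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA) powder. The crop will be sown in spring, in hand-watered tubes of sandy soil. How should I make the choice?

Wherever I germinate them will be my selection rule or trimming level, imposed on treatments with different needs. In the related Cordia boissieri, dishes can favour GA alone while soil favours all three treatments together, probably in part because watering leaches GA from unscarified stones. For my species that's only a suspicion, but dishes could cost me the best recipe.

Unlike those analysts, I have my final setting fixed, so the tubes must decide. I'll use dishes for doses, calibrate acid time afresh, and drop no component yet. Then I'll sow about 70 stones each untreated, singly treated, with acid plus GA, and with all three. Acid goes first, neutralized and washed off, then GA, then IBA, with drying between. I'll count live seedlings for at least two months under normal watering.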